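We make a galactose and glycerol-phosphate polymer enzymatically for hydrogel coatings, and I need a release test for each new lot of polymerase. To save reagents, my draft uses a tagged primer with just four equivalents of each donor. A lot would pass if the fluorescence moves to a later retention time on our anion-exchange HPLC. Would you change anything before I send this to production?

Base the release test on a 25% polyacrylamide gel. Four donor equivalents allow only about four repeats on average, and such chains can nearly co-elute with primer, because galactose shortens retention while glycerol-phosphate lengthens it. Good lots could therefore fail your draft test.

Run each reaction beside primer, no-primer and single-donor controls, image the tag, and stain with Alcian blue and silver. Pass lots giving a primer-dependent ladder or smear distinct from those controls, after confirming that known short products resolve. Keep anion exchange for single transfers or longer polymers.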